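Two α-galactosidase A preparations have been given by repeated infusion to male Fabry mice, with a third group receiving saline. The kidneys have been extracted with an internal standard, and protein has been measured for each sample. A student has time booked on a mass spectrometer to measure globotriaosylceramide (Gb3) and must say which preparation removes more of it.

**1. Why might a quick comparison of total Gb3 wrongly call the preparations equivalent?**

Roughly half of the Gb3 in these kidneys can be expected to persist, because species with one or two extra ceramide hydroxyls barely respond to infused enzyme. This floor pulls treatment ratios toward one. If half is fixed and the preparations leave 10% and 30% of the rest, the totals read 55% and 65%, concealing a threefold difference.

**2. How should the student measure and compare the samples?**

The essential step is to compare the preparations on non-hydroxylated Gb3.

Acquire species with zero, one and two extra hydroxyls, from about C16 to C26, including unsaturated forms. Ordinary d18:1/16:0 Gb3, neutral mass 1023.67, counts as zero, and each extra hydroxyl adds 15.9949 Da. Scan protonated ions at high resolution over m/z 750–1600 with 2 ppm tolerance, or use transitions covering all three classes. If monitoring sodium adducts, remember that potassium adducts mimic hydroxylation within 0.021 Da.

Fix the species list from pooled saline and treated extracts, and assign classes by structure before comparing groups. Quantify against the internal standard, normalize to protein, and sum each class per mouse. Report the ratio of geometric means of the non-hydroxylated sums with its confidence interval. Also give 100 × treated/saline for each class and the total, since hydroxylated Gb3 is still stored substrate.

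**3. What needs checking before naming a winner?**

Confirm that the hydroxylated classes stay near saline levels, and report any fall as a finding. Regroup by chain length and unsaturation to see whether hydroxylation explains the pattern best. Include wild-type kidney if possible, because two preparations that both reach its baseline need a lower dose to be ranked. The evidence is limited to short treatment of male mice, and the sharper comparison is predicted by arithmetic but has not been demonstrated.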